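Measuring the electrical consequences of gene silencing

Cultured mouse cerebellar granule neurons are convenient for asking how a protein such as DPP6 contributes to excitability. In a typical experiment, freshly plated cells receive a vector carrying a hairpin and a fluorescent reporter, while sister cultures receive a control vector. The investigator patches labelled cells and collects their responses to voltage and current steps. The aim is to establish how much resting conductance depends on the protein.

Schedule the recordings for 14–18 days after plating, and organise feeding and spare coverslips so that healthy cells survive that long. Reporter brightness invites an earlier start, but neurons at 8–10 days are still changing electrically. Their properties stabilise at around two weeks, when DPP6 knockdown has a much greater effect. Age-matched controls correct for drift, yet they cannot reveal a difference that has not emerged. When more cells are needed, make more preparations.

Establish maturity in the control group. With sodium channel blockers absent, current steps should evoke strong repetitive firing. Resting potential and input resistance should show no continuing daily trend.

Within that window, interleave conditions and obtain conductance as G = ΔI/ΔV from small steps near rest. Successful knockdown should depolarise cells, raise input resistance and lower threshold current while leaving capacitance unchanged.

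These dates rest on limited observation, and the size of the early underestimate is unknown. With a new culture protocol, sample both groups near days 10, 14 and 18 before fixing the window.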